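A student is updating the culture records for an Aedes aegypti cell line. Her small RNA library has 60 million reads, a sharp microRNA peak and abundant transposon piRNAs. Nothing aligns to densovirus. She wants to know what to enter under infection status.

Every signal vouching for this library comes from the host genome. Densoviral reads require both infection and processing of that virus's RNA, so their absence could mean that either is missing. Indeed, one infected stock may yield none while another of the same line yields plenty, although the frequency is unknown. Separating the explanations requires bypassing processing. She should enter "undetermined" and run PCR on her own cells' DNA, using two densoviral targets, a host target, and positive and blank controls. Confirmed amplification overrides the library, while a controlled negative earns "virus not detected."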